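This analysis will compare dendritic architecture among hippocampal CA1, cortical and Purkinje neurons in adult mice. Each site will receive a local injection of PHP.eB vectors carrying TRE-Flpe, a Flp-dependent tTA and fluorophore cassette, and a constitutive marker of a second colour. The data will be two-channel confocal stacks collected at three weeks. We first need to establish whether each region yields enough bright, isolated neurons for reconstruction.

A hasty analysis using one hippocampal mixture everywhere would wrongly declare Purkinje cells impossible to label, when they simply require much more Flpe driver. We will therefore centre driver:amplifier ratios on 1:10,000–1:1,000 for CA1, 1:300 for cortex and 1:30 for Purkinje cells. Because these values are provisional, each will be bracketed about threefold either way. The tTA amplifier will remain at 60% of the volume, since activation depends nonlinearly on genomes per cell. For each region, we will count labelled neurons among marker-positive targets and adopt the ratio yielding separable arbors.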